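A fruit fly can look normal yet behave abnormally because of a regulatory DNA fragment in the construct meant to restore a missing gene. Why is unknown. Rebuilding the construct with another activator, elsewhere in the genome, reproduces the defect, since the fragment remains. A repeat cannot expose a fault in whatever it keeps.

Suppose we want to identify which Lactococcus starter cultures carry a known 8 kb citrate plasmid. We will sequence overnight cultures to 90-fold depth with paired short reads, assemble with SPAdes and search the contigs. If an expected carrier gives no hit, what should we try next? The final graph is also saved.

Turning to the graph changes the search but keeps the processing, so anything discarded earlier stays missing. Like the fly fragment, SPAdes simplification is common to both attempts, and we could reject a good starter.

In E. coli, SPAdes can erase a whole plasmid from contigs and graph although the reads suffice to rebuild it. Suspect this in Lactococcus, and return to the reads:

1. Map trimmed reads to the plasmid and the culture's assembly together.
2. Accept nearly complete coverage, at a plasmid-to-chromosome depth ratio resembling confirmed carriers, as presence.
3. Reassemble with plasmidSPAdes, remembering that it misses plasmids at chromosome-like depth.
4. Settle doubtful cases by PCR on the sequenced extract.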